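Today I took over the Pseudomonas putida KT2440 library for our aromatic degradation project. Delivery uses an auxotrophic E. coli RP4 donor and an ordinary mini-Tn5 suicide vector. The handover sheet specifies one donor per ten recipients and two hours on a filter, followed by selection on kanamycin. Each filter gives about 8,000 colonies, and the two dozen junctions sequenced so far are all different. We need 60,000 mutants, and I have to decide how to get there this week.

I'll set up ten independent filters using the existing recipe. At 8,000 colonies each, eight would just clear the target, and ten leave room for weak filters and some siblings.

Is there any reason to rebuild the vector first? RP4 suicide delivery can go wrong when donors greatly outnumber recipients. Without entry exclusion, each recipient is mated repeatedly and may die, and expressing trbK from the transferred DNA can then rescue yield. Our sheet, however, calls for one donor per ten recipients. With donors that scarce in a brief mating, the excess that drives the killing is absent. Cloning trbK would use up the week and leave an extra gene in the insertions, with little prospect of more mutants.

So the ratio, cell density and two-hour incubation stay as written. I'll plate each filter separately on kanamycin without the donor's supplement, estimate colony numbers from dilutions, then pool and freeze aliquots. Sequencing junctions from the pool will tell me whether we have 60,000 distinct insertions. If we fall short, I'll add filters.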